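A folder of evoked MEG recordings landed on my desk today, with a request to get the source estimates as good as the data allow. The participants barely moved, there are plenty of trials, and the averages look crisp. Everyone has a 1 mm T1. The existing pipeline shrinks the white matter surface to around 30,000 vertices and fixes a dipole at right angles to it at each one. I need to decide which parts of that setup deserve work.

My instinct is to repair the damage from shrinking the mesh, by fetching the original normals or averaging over neighbourhoods. But how much would that change? It comes to about 10° on the white surface, and even good recordings only register errors from about 15°. I would also still be describing a single boundary, which columns may cross obliquely.

Joining each white vertex to its pial twin changes direction by more like 25°. That is where I can expect better model evidence, so these link vectors get my time.

First I need white and pial reconstructions with matching vertices, and the T1s are adequate for that. I'll remove vertices from one mesh, remove exactly the same ones from the other, and copy the faces across. If I shrank them independently, I would be joining unrelated points. Sources stay at the white positions w, pointing along (p − w)/‖p − w‖ toward the pial positions p. New directions mean new lead fields.

Before any inversion, I'll align signs and average atan2(‖a × b‖, a · b) over vertices for each pair of candidates a and b. Below 15° or so, I shouldn't hope for much. To find my own threshold, I'll simulate patches at our SNR, which matters more here than co-registration error, and rotate the assumed orientations about 7° at a time until free energy is 3 worse than for the truth.

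Then I'll run identical real data through every candidate, subtracting the decimated-normal free energy. I want separate counts of wins above 3 and losses below −3, followed by random-effects family inference over orientation methods and location surfaces. I'll inspect peaks too, since they could move around a centimetre.

I should stay modest. The backing is thin, comes from an empirical Bayesian beamformer, and speaks to fit rather than real column anatomy. It doesn't cover induced activity or coarser meshes. Noisy sessions won't care which I choose, and poor anatomy may call for loose constraints.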